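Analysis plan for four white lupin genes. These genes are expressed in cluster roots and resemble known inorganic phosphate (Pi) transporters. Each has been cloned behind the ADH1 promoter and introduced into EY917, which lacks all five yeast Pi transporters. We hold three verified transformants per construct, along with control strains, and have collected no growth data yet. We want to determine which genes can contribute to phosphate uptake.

The primary comparison will be each candidate against the empty-vector mutant on the same plate, both with and without 1 mM glycerol-3-phosphate (G3P). Pi-only medium requires a candidate to cover the entire phosphorus demand and may miss weak activity. G3P supports basal growth, against which a small gain can appear. No gene will be scored negative from Pi-only plates alone.

There will be eight media, crossing the two G3P conditions with 0, 0.1, 1 and 10 mM KH₂PO₄, potassium-balanced with KCl. All will contain phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8, without galactose. Filter-sterilized G3P will be added after cooling.

Selective precultures containing 1 mM G3P will be harvested at OD₆₀₀ 1, washed, deprived of phosphorus for four hours and reset to OD₆₀₀ 0.5. Tenfold dilutions will be spotted at 5 µL beside the empty-vector mutant, a known-transporter mutant and empty-vector wild type. Plates held at 28°C will be read at about day three with G3P and through day six without it.

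We will choose the Pi concentrations for scoring by control separation, then apply these rules:

- Rescue without G3P will count as the strongest evidence.
- An advantage requiring both G3P and Pi will suggest weak activity.
- An advantage equally large on G3P alone will not count as evidence of transport.
- No advantage in either series will be reported as no activity detected.

Confirmation will use at least three biological replicates in liquid with 1 mM each of G3P and Pi. We will require both better growth over about 28 hours and more phosphorus per dry mass, in washed cells collected at OD₆₀₀ 1, than the empty vector gives.

Plate and liquid rankings may differ and will be reported separately. Because supplementation has limited supporting evidence and an unoptimized dose, transport claims will await radiolabeled Pi uptake. Function in lupin will remain untested.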